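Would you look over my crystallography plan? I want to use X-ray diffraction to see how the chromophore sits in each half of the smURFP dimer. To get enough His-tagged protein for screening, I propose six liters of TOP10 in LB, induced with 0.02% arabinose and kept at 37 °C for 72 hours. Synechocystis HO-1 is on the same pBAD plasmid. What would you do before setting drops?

I would settle the induction level first. Your conditions can yield protein with about four of every five biliverdin pockets vacant, even with HO-1, which could leave little chromophore density to interpret.

1. Purify small test cultures induced at 0.02% and 0.002%. The weaker dose can fill roughly nine pockets in ten, though experience with it is too limited to promise that.

2. Compare loading through A642/A280. Record milligrams per liter too, since you should expect to need more culture.

3. Scale up at 0.002% if the ratio increases and the volume is manageable.

4. Shake that purified protein for 24 hours at 37 °C, using 40 µM protein and 400 µM biliverdin in PBS supplemented with 10% fetal bovine serum. This can fill both pockets in almost all dimers when the starting material is mostly loaded. Whether it would salvage your original prep is unknown.

5. Repurify over nickel to remove loose biliverdin, and check covalent attachment by intact-protein LC-MS.

Set your drops with that material once unloaded chains are only a trace.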